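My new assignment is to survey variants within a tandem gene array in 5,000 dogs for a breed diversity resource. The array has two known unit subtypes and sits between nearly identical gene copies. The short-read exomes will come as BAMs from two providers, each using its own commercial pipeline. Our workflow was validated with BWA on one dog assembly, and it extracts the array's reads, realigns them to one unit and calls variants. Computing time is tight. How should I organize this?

The cheap route is to cut the array out of the delivered BAMs. But then each provider's alignment decides which reads I get, and realigning to one unit can't bring back the rest. In human short-read exomes at LPA KIV-2, that kind of pipeline mismatch substantially lowers accuracy. I don't know that it does at this dog array, and I can't borrow the size of the human loss. Remapping 5,000 exomes is expensive, so I'll check before committing.

First, I'll read the headers of every batch and compare the aligner, version, options and reference with our validated command. Any batch that turns out to match on all four can stay as it is.

Second, I'll choose about eight dogs from each provider, making sure both subtypes are covered.

Third, I'll process those dogs twice. One run will start from the delivered BAM. For the other, I'll remap all reads to the whole dog genome with the validated command. Remapping only the array's reads would preserve the very selection I want to test. The later steps will be the same in both runs, using our dog workflow's own boundaries.

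Fourth, I'll compare the extracted read names, subtype assignments, variant calls and variant fractions for each dog. A disagreement won't tell me whether the software, reference, options or filters are responsible, but I don't need to know that to act on it.

Agreement would show only that the pipelines are consistent. To claim that the calls are accurate, I'd need independent data, such as amplicons specific to this array.

I won't pool the providers until this is done, since a processing difference could pass for a breed difference. Where a provider's subset agrees, I'll keep its BAMs. Where it disagrees, I'll remap all of that provider's samples before extracting.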